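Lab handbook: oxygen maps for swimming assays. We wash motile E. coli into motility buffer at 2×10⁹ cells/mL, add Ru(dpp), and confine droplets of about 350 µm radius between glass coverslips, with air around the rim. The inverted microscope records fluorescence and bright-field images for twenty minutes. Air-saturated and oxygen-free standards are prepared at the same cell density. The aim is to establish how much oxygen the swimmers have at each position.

At this low density, oxygen can penetrate much further than the droplet radius. The penetration length in buffer is roughly 300 µm at 8×10¹⁰ cells/mL and scales as the inverse square root of density, giving about 1.9 mm here. When a droplet's radius exceeds that length, central cells can run out of oxygen, sink and dim the dye, which falsely reads as oxygen. These droplets are about five times too small for that, so convert the whole image as usual.

1. Look through the bright-field frames during routine quality control, since conversion assumes that cells are suspended as they are in the standards.
2. Subtract the background, because an offset distorts intensity ratios.
3. Calculate F = I/I_air, which puts samples and standards on one scale.
4. Apply c/c_sat = (F₀/F − 1)/(F₀ − 1), where F₀ is the normalised oxygen-free signal. This assumes linear Stern–Volmer quenching, so use an empirical curve if your calibration bends.
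5. Report the full map, centre included, because the calibration holds throughout.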